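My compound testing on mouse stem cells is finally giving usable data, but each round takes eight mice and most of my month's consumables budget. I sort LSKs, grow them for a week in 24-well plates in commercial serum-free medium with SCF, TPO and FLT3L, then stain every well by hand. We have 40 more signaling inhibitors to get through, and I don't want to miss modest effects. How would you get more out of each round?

I would move to 96-well plates with far fewer cells per well, and stain and acquire in the plate. That should cut both mice and consumables severalfold, and let you afford the replication that modest effects need.

- Start with about 500 LSKs in 200 µl per U-bottom well. First run one pilot at 250, 500 and 1,000 cells with DMSO and a known active inhibitor, and choose the lowest input that preserves your effect and variability without overgrowing by day seven.
- Crush hips and spine as well as legs, and enrich for cKit before sorting. Budgeting a conservative 30,000 sorted LSKs per mouse, each animal fills the inner 60 wells of a plate. Put PBS in the outer wells to limit evaporation.
- Test three concentrations around each compound's known cellular potency, in duplicate. Eight compounds, eight scattered DMSO wells and four positive controls fill a plate, so all 40 take five plates and about five mice. Keep DMSO constant at 0.1% or less.
- Stain with a multichannel pipette in 25 to 30 µl of titrated master mix, add counting beads, and use a plate sampler if you have one. Analyze absolute numbers of live cells and of your stem cell population, since percentages can rise simply because other cells die.
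- Run the screen on three independent preparations, normalizing to each plate's DMSO wells and changing the layout each time. Independent repeats do more for sensitivity than extra wells. Use the pilot's variability to check that three will detect the smallest effect you care about, then confirm hits with full dose curves.
- Before calling an inhibitor linked to interferon or inflammatory signaling inactive, retest it in albumin-free polyvinyl alcohol (PVA) medium. Your medium probably contains albumin, and such media can hide these effects even at higher doses. Differentiating cells release cytokines that may replace the blocked signal, though albumin may also simply bind the drug. Split one preparation between both media, each with its own DMSO wells. For PVA, use fibronectin-coated wells and F-12 with 0.1% PVA, insulin-transferrin-selenium-ethanolamine, 10 ng/ml SCF and 100 ng/ml TPO.

If mice remain the limit, expand HSCs for two to three weeks in PVA medium and screen those. The medium is cheap, but cultured cells can respond differently and drugs may be more potent without albumin, so confirm hits on fresh LSKs, also in PVA. Otherwise, keep your current medium and cytokines for the main screen, since they are finally working.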